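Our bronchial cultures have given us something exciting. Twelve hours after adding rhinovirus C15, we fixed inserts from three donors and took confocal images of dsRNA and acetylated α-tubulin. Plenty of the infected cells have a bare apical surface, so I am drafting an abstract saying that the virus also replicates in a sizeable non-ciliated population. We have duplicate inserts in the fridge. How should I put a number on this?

An abstract written now could announce a new target population that is really damaged ciliated cells. Within 12 hours, this virus can disperse apical tubulin while the lineage factor FOXJ1 stays in the nucleus.

Stain the duplicates for FOXJ1, dsRNA, acetylated tubulin and nuclei, setting thresholds on donor-matched mocks. Take full-depth stacks at steps of 1 µm or less, and trace each infected cell to its own nucleus. A FOXJ1-positive cell counts as ciliated even when bare. Note its tubulin separately as apical, dispersed or absent. Only cells lacking both FOXJ1 and a tuft are non-ciliated. Include clearly tufted FOXJ1-negative cells as ciliated, with a flag, and set untraceable cells aside.

Report ciliated infected cells divided by scorable infected cells per donor, alongside the tuft-only figure.

Findings differ between labs, so verify the effect. If FOXJ1-positive cells are bare more often when infected than in neighboring uninfected cells or mocks, damage is likelier than immaturity. Many flagged cells would cast doubt on FOXJ1 itself.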